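An electrophysiologist would naturally assume that making a pump fluorescent merely makes it visible. Yet from today's reading, a light-powered algal pump expressed in frog eggs can lose its whole current when a fluorescent protein is joined straight to its end. Obstruction or poor delivery to the membrane may be why. What I take from this is that something added for convenience can decide the answer, and with one construct I would never know.

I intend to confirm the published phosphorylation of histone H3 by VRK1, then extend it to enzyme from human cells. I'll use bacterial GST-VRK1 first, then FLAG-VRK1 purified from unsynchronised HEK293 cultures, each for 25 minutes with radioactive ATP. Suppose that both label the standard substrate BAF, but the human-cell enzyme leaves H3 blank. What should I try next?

I'm tempted to harvest mitotic cells and hunt for an activator. But my two enzymes carry different attachments, and the only one giving the result has the bulky one, with more scope to alter contacts. GST is my fluorescent protein. The pump loses an activity, whereas I may have gained one, so trying to rescue the silent version could waste months.

The direction is a particular fact about VRK1: its GST preparation can radiolabel H3 when untagged enzyme doesn't, although the established substrate is unaffected. The mechanism is open. Agreement with GST-based papers wouldn't help me, nor would a dead mutant, which lacks both activities.

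I'll change one thing within one bacterial batch. Half gets protease, followed by removal of protease and free GST, and half gets mock treatment. After checking a stained gel, I'll titrate both on H3 and BAF and compare ratios in the linear range. Losing both signals would suggest damage. Keeping both would send me back to the human-cell enzyme. Losing only H3 means that I record that activity as dependent on the GST preparation.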